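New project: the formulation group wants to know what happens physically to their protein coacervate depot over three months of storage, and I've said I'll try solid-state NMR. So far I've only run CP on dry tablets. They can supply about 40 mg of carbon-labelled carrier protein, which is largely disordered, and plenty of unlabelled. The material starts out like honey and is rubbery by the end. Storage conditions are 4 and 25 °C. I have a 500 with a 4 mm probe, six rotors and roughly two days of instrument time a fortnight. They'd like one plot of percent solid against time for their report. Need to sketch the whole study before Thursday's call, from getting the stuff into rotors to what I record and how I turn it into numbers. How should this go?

I'd age the material in sealed rotors and promise "percent rigid protein by NMR", since a rubbery gel can still contain mostly mobile chains.

1. Blend about 6 mg of labelled protein per rotor with unlabelled before coacervation. Rehearse with unlabelled first.
2. Centrifuge the fresh material through a cut pipette tip into sealed inserts. Store three rotors at each temperature, weighing them every visit because drying mimics hardening.
3. Measure straight after packing (solid can appear within hours), on day one and fortnightly, allowing about six hours per rotor. Spin at about 8 kHz, with the sample calibrated to its storage temperature.
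4. Record a proton spectrum for water, 1 ms CP for rigid protein, INEPT for mobile protein and direct carbon excitation for the total, with a delay of five times T1. Keep settings fixed and decoupling short, since wet samples heat much more than tablets.
5. Divide the aliphatic CP integral by the direct excitation integral. Express this as a percentage of the same ratio for a fully rigid reference, such as the leftover blend freeze-dried, measured before you fill all six rotors.
6. Plot the mean and spread at each temperature, stating that the absolute scale is approximate because CP efficiency depends on motion.

Keep INEPT out of the percentage. It can rise as solid accumulates and even after CP plateaus, probably because the remaining liquid protein tumbles faster. This may not hold for your coacervate, so track INEPT separately and check any rise for narrower lines and longer T2, with a gel to look for clipping.

Ask the group to run rheology on matching unlabelled vials. If those stiffen while CP stays weak, report proton T2 alongside, recording it from day zero.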